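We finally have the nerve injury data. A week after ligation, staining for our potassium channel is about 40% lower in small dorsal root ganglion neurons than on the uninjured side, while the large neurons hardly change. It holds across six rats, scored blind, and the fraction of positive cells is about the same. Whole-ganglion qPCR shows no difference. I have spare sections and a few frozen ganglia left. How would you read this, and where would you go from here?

I would read this as less channel protein per cell body in small neurons, probably nociceptors. The flat qPCR doesn't contradict it, because RNA from large neurons and other cells could dilute a selective drop. Alternatively, the message is unchanged and the protein is translated less, degraded faster or exported into axons.

The most useful next experiment is RNAscope on the spare sections, combined with your antibody. Count transcripts per neuron by size class, with both sides on one slide and the rat as the unit of analysis. Fewer transcripts in small neurons would explain the staining, while unchanged counts would point to translation, turnover or trafficking. If you kept the nerve, look for accumulation just proximal to the ligature.

On adjacent sections, add ATF3 to see whether the drop is confined to injured neurons. Be careful defining subtypes with IB4 or CGRP, since both can fall after injury, and compare size distributions in case shrinkage has moved cells between classes.

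Save the frozen ganglia for more sections, because a western would suffer the same dilution. Confirm the drop with an antibody against another epitope, since even knockout validation doesn't show that brightness tracks protein level, though this is less of a concern when comparing within a size class, as you are. Then patch small neurons in a new cohort to test for reduced potassium current and increased excitability.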